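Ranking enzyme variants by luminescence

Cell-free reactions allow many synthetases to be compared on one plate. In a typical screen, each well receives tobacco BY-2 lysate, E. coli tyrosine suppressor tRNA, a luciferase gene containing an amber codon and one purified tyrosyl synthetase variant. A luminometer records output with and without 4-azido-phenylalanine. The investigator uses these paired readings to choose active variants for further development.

Paired readings alone can make every variant look like a hit. BY-2 extract can support azide-dependent suppression without any variant, presumably because endogenous synthetases charge the suppressor. Since charging precedes translation, changing the reporter does not remove the problem.

Each plate therefore needs replicate wells from which only the synthetase is withheld. These define the baseline, H. Retain the analogue omissions, and add template-free blanks and an amber-free luciferase reference, R. Correct all readings for the blank, then score each variant's complete reaction, C, as (C − H)/R. A hit must rise reproducibly above H. The score expresses added yield and should not be read as a rate constant.

A variant at baseline may be inactive or concealed by host activity. When C and H both approach R, decrease analogue or tRNA and rescreen across enzyme concentrations, starting at zero. Check hits with a second accepted substrate and its own controls.

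Endogenous charging remains an inference from scant fluorescence data. Its magnitude must be determined for each combination of extract, tRNA and analogue.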